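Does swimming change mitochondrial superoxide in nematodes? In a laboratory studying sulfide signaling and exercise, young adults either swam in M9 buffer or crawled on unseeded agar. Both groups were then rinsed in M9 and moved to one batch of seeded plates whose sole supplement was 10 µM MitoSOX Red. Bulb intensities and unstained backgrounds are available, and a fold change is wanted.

Model fluorescence as F = B + kDUS, where B is background, k is instrument sensitivity, D is working dye supplied, U is uptake, and S is oxidation per unit of probe.

A quencher on one group's plates, such as sodium GYY4137, would lower D and masquerade as lower S. These plates contain only dye as a supplement, so D cancels, as does k at fixed settings:

(F_swim − B_swim) / (F_crawl − B_crawl) = (US)_swim / (US)_crawl.

Use this ordinary ratio without any quenching correction. It tracks probe oxidation provided uptake, including membrane potential, is comparable.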